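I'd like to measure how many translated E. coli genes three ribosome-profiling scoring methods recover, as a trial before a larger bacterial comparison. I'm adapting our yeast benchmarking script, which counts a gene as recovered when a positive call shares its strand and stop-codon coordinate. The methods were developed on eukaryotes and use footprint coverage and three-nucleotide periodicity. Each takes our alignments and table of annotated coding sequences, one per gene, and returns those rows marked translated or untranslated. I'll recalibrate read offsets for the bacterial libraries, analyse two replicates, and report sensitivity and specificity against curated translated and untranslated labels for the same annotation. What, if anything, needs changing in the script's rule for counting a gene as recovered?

I'm moving a matching rule from yeast to E. coli, so I need to know whether strand and stop coordinate could credit the wrong gene or miss the right one.

Bacterial genes often overlap within operons, but neighbours in different frames end at different stops, and strand separates antisense pairs. Alternative starts are more interesting, because an internal in-frame start shares the full gene's stop. If the methods were discovering open reading frames, a call on a short internal product could be credited to the whole gene. Here, though, they only label the rows I supply, with one coding sequence per gene. There are no alternative starts for them to choose, and the match simply reconnects each row to its label.

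Could the coordinates disagree? Annotations differ over whether a coding sequence includes its stop codon, but my calls and curated labels use the same annotation, and the methods return my own rows. Recalibrating offsets moves the positions assigned to reads while leaving gene coordinates untouched.

Then there is the biology. Periodicity is often weaker in bacterial libraries, and footprints from a translated neighbour could make a silent gene look active. Either could produce wrong calls, but those would be errors by the methods, which is what I want to measure. The rule would correctly pass them through as lost sensitivity or specificity. Adding a coverage or periodicity requirement would mix my own classifier into the comparison, and requiring a matching start would only recheck a coordinate I supplied.

Nothing in the rule needs changing for this trial. I'll keep matching on strand and stop-codon coordinate and run the benchmark as planned.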